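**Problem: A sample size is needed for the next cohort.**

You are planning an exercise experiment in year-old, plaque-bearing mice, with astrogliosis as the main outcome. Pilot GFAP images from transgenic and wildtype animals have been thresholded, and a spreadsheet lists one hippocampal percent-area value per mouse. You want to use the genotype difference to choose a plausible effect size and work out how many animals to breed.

**Check the outcome first.** That difference may combine GFAP gained around plaques with GFAP lost elsewhere. It can shrink toward zero or turn negative despite strong focal gliosis, giving you an enormous sample size or a target in the wrong direction.

**Reanalyze the pilot.** Pass the existing masks through ImageJ's Analyze Particles, keeping objects of at least 1400 µm² at any circularity. Leave watershed and hole filling off. This size comes from 40 µm sections at 10×, so verify that it preserves clusters and excludes most individual astrocytes, then fix it.

Calculate clustered coverage as 100 × summed retained area / summed region area for each animal. Tabulate it alongside total coverage in the whole hippocampus, dentate gyrus, cornu ammonis, and stratum lacunosum-moleculare.

**Then size the cohort.** If focal gliosis is the target, use a meaningful change in clustered coverage and its between-animal variation, allowing for litters and multiple comparisons. Plan to report both measures. Opposing changes are not a consistent finding across labs, so look for them in your pilot and test nearby settings.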